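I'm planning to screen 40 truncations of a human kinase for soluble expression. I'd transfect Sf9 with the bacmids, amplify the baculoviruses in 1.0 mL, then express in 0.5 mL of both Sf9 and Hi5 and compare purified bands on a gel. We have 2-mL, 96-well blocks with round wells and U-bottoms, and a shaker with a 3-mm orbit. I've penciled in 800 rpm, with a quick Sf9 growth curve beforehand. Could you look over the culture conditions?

Change the speed to 1,200 rpm, and leave it there from transfection through harvest. In those blocks on that orbit, slower shaking can let Hi5 and infected Sf9 settle. You would risk poor Hi5 growth and Sf9 results that don't repeat, probably because of that settling, and could discard a good truncation.

Your growth curve wouldn't warn you, because Sf9 cells swell after infection. A cell that is 25% wider at the same density sinks about 1.6 times as fast.

Cover the blocks with breathable seals, hold them at 27 °C and about 70% relative humidity, and keep each incubation within four days. Your volumes are fine. At 1,200 rpm, Sf9 can be transfected, 1.0-mL amplifications reach titers comparable to conventional methods, and both lines grow and express in 0.5 mL, so there is no need to ease off for fear of shear.

Some wells can still infect weakly. If your bacmids carry a fluorescent marker, use it to find them, since a second amplification can even out visible infection. Then run all 40 truncations in both lines at 1,200 rpm.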